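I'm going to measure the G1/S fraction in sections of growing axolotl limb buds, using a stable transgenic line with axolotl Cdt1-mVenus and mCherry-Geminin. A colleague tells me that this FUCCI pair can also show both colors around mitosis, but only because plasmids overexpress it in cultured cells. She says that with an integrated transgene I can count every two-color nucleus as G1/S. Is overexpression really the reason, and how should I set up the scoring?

Overexpression is only a possible explanation. Another is that the Cdt1 probe stops being degraded after S phase. Neither is established, so an integrated transgene gives you no assurance. The second double-positive window, from G2/M through mitosis, occurs in cultured cells and would inflate your G1/S count if limb buds share it.

Reports from different labs are mixed, so let DAPI-stained sections decide. With mCherry-only early mitoses and near-G1 DNA in the double-positives, follow your colleague's scoring. With two-color early mitoses, or some double-positives holding twice the DNA of mVenus-only nuclei, separate the groups. If you can't tell, write "G1/S or G2/M."

The first separation to try is an EdU pulse that outlasts G2 plus M. Start with 24 hours, and look for label in mitoses and most mCherry-only nuclei. Go longer if mitoses lack it, or shorter if many mVenus-only nuclei have it, while still spanning G2 plus M.

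Record mitoses on their own and list labeled double-positives as probable G2/M. Divide the unlabeled double-positives by all scored nuclei to get your G1/S fraction.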